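If a sprayed compound turns up in flower extracts, a plant biologist will tend to assume that it was delivered. Yet hormone-deficient Arabidopsis can stay sterile after spraying with jasmonate conjugates, even when its flowers contain the active hormone. The compounds possibly miss the anthers, which are sealed inside buds.

Similarly, an antibiotic can circulate in a mouse yet leave bacteria in an implanted tube unharmed, while working if the tube is cut open. Host tissue probably obstructs entry. In each case, being near the target is mistaken for reaching it.

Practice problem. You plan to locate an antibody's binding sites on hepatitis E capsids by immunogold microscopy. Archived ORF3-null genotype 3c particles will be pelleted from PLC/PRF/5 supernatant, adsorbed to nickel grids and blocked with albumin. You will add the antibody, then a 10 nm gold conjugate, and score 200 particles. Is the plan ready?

The label is applied from outside, and nothing establishes that its target is on the outside. Anything enclosed will be undercounted, however good the label.

| Part | Flower | Implant | Grid |
|---|---|---|---|
| Agent | Hormone | Antibiotic | Antibody |
| Target | Anther | Bacteria | Capsid |
| Obstacle | Possibly the bud | Probably the plug | Envelope |
| False verdict | Inactive compound | Ineffective drug | No binding site |

The table tells you where to look, but one fact must be learned. Removing ORF3, the usual driver of envelopment, does not ensure naked virus. PLC/PRF/5 cells release this mutant about as plentifully as wild type, inside a membrane that survives pelleting.

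The plan therefore needs the stripping step used before neutralization. Bring the supernatant to 1% sodium deoxycholate, hold it for 2 hours at 37°C, and collect the particles on a 50 kDa ultrafilter. Prepare treated and mock-treated grids, including a known anti-capsid antibody, whose labelling should increase with treatment. Confirm stripping on an iodixanol gradient, where the RNA peak should move from about 1.17 to 1.24 g/mL.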